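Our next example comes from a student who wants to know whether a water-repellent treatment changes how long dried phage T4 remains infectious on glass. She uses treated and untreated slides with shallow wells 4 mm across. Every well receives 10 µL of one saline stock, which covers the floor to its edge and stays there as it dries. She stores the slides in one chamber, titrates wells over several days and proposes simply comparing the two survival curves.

Start by comparing the areas actually wetted. When free drops bead on one surface and spread on another, the beads leave more virus per square millimeter, and that alone can prolong detection. Here, however, the liquid covers the same floor, about 12.6 mm², throughout drying. Equal doses on equal areas give equal densities, so her plan is sound.

She should fit her curves and compare when they cross a common detection limit, with confidence intervals. If the treatment changes that time, unequal spreading is not the explanation.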